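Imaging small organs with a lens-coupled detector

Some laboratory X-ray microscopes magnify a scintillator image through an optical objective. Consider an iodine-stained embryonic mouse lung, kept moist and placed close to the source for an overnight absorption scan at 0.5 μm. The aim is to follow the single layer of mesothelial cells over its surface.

Set the lung in just-melted cocoa butter inside a plastic straw, then wrap a few snug layers of reflective Mylar over its position. Check rotation clearance and let it equilibrate. Radiant heat during scanning can blur and deform single-cell layers, which neither waiting nor drift correction prevents. Mylar reflects that heat while passing most X-rays. The butter, although crystalline, gives a uniform background even at 0.5 μm. Evidence for wrapping is limited and qualitative, so check it by scanning a spare lung wrapped first, then bare.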